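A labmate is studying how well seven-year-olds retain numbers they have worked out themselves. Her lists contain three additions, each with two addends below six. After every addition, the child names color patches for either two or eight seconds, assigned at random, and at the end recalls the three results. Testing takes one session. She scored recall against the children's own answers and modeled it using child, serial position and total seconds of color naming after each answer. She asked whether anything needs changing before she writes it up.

Her analysis can stand. The thing to check in tasks like this is whether delay was created by lengthening some of the sums whose answers must be remembered. Children are worse at recalling results reached through several steps. If each list has a set number of such sums, those weaker results tend to face less subsequent work, and the forgetting curve looks too shallow.

Every addition in her task has two small addends. The delay comes from color naming, whose duration is assigned without regard to the sum. There is therefore no difference in sum length to adjust for.

She should keep the model logit(correct recall) = child intercept + position + d × subsequent seconds of color naming, with position entered as a category. After checking that the trend looks reasonably similar across positions, she can report d and its interval as the change in log odds per second of naming. Because saying color words may itself disrupt memory, her conclusion should concern loss over a filled interval, without claiming that time alone caused it.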